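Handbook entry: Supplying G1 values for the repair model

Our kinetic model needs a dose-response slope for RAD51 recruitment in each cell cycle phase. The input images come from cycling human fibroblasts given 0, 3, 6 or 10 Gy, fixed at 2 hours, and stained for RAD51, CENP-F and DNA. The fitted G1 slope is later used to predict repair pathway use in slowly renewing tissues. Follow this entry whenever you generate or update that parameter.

The customary approach fits the signal in CENP-F-negative nuclei against dose, which assumes that they were already in G1 when irradiated. Some may instead be daughters of damaged G2/M cells, even at 10 Gy. Their foci could give the model a G1 pathway that does not exist.

1. **Pair every dose, including zero, with a nocodazole culture and a vehicle culture.** Shams alone cannot reveal radiation damage passed through division.
2. **Keep 50 ng/mL nocodazole present from 1 hour before irradiation to fixation.** This is the essential step. Supplement replacement media too, because the arrest is reversible.
3. **Inspect the blocked shams.** Mitoses should accumulate without anaphases or telophases. For a new line, use the lowest concentration achieving this.
4. **Set the CENP-F threshold against EdU and drop borderline nuclei.** This removes early S cells. A short label will not flag daughters of G2 cells.
5. **Remove mitotic and 4N cells.** Those leaving arrest undivided can mimic G1.
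6. **Measure about 200 G1 nuclei per culture in three separate experiments.** Log the positive fraction. Crowded foci are hard to count, so for those also log total focus area × mean focus intensity per nucleus.
7. **Examine S/G2 RAD51 and G1 RPA.** The former should persist in nocodazole, showing that recruitment still works. The latter indicates whether resected DNA is available.
8. **Subtract each series' own zero-dose value and fit both.** Supply the nocodazole slope. A flat blocked series suggests the vehicle signal was carried over, a shallower one suggests mixed origins, and matching positive slopes support G1 recruitment. None measures completed recombination.

Label older, unblocked data "G1 at fixation" and keep them out of this fit. The basis for this precaution is limited and indirect, so retain both series as your check. For late time points, follow cells by live imaging, since lengthy arrest creates damage of its own.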